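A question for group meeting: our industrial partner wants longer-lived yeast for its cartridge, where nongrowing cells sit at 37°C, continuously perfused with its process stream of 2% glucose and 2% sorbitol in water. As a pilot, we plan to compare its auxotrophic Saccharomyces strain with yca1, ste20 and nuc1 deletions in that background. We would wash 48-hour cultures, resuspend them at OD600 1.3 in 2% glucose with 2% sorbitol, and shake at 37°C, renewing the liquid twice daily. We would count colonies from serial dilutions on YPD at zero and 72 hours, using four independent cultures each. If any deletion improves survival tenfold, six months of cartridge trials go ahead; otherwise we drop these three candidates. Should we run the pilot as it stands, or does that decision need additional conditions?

Glucose without other nutrients can kill stationary yeast quickly, especially at 37°C, so this pilot may measure sugar-induced death more than ordinary chronological aging. But that is what the cartridge imposes. Adding a water or spent-medium arm would help explain the mechanism without changing the decision. The same goes for auxotrophy, since this is the partner's own strain.

Does twice-daily renewal approximate perfusion? Assuming OD600 1.3 is about 0.5 g dry mass per liter and consumption is a brisk 1 to 2 g glucose per gram per hour, twelve hours removes 6 to 12 of the 20 g/L. Nitrogen-starved cells should slow down, so exhaustion is unlikely. Ethanol would reach only about 0.6% by weight. Dead cells could feed some regrowth, but repeated renewal and the auxotrophic requirements both work against it.

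Could one endpoint hide a tenfold benefit? If parental survival exceeded 10%, that gain would be arithmetically impossible, but three days in warm glucose alone makes such high survival unlikely, and the counts would show it. At the other extreme, a typical 2 × 10⁷ cells per mL gives 20 colonies from 100 µL of undiluted suspension at one survivor in 100,000. That is a wide range, and a mutant falling below it in three days would hardly justify cartridge trials.

The zero-hour counts correct for different starting viabilities. Losing an assumed 10% at each of five renewals would cost less than twofold, mostly shared between strains, and four independent cultures should readily separate tenfold from ordinary plating scatter. Shaking doesn't reproduce cartridge packing or oxygen supply, but testing those is the purpose of the later trials.

I'm fairly confident that the pilot tests the relevant stress with enough range for this decision. I would run it as it stands.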